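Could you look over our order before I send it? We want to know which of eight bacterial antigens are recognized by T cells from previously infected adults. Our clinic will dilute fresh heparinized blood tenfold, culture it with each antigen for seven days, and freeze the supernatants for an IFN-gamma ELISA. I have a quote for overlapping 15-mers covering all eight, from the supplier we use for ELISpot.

Order low-endotoxin recombinant proteins instead, and use them at 5 µg/mL. Your readout needs sustained stimulation, and blood proteases probably destroy short peptides too early. Pools that perform well in ELISpot can give little or no IFN-gamma after a week in whole blood, so you could reject good antigens. If you can only get peptides, run an overnight assay.

The evidence is preliminary and varies between labs. Check it first with a known antigen in both formats, overnight and at seven days, in sensitized and unexposed donors.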